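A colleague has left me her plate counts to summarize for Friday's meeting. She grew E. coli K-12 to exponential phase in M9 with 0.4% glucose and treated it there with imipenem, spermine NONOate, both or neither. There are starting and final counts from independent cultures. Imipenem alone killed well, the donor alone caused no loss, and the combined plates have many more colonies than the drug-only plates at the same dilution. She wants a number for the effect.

Is there any reason these counts would hide much of the effect? That happens when enteric bacteria are tested in rich broth, where they seem able to hold on to their proton motive force despite NO and so go on dying. A flat result in LB would need repeating in minimal glucose, with an uncoupler control and a membrane potential reading.

Her cells were grown and treated in M9 with glucose, so that concern doesn't arise. Her controls also show good killing by the drug and none by the donor. I can do the ordinary calculation with what I have.

I'll correct the counts for dilution and plated volume, then divide final CFU by starting CFU for every arm. Within each culture, I'll take log10(survival with both / survival with imipenem alone). I'll plot the individual values with their mean and spread, and show the controls beside them.

The slide will state how much the donor increased imipenem survival in M9 glucose at her doses and sampling time. That answers her question without further bench work.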